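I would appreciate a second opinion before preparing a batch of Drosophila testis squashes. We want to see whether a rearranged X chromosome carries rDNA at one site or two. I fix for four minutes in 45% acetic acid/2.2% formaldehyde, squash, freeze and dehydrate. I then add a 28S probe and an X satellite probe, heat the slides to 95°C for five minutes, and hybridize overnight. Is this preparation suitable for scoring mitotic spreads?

Yes, go ahead with it as written. That fixative becomes a concern in chromosome orientation FISH, where a BrdU-containing strand is selectively nicked and digested so that each probe marks only one sister. There, 45% acetic acid can cause signal independent of BrdU, and a 13% acetic acid/4% formaldehyde mix is used instead.

You heat the slides to 95°C, which deliberately makes both strands available on both sisters. Your result depends on where the probe binds along the chromosome, so there is no strand selectivity for the acid to undermine. The usual fixative spreads chromosomes well and suits this purpose.

After hybridization, wash as you normally do and counterstain with DAPI. Choose spreads with well-separated chromosomes, identify the X by its satellite signal and shape, and count the distinct 28S sites along it. Treat paired spots on sister chromatids as one site, and remember that the Y has its own rDNA. Examine several males, with a normal stock alongside to show the usual position of the locus.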